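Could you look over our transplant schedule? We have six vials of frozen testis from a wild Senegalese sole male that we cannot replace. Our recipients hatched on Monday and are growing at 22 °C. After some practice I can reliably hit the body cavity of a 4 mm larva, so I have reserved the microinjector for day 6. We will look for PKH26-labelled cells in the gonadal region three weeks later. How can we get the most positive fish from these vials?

A positive fish arises when injected cells reach the developing gonad and stay there, and the gonad may admit them only briefly. Move your booking to the onset of metamorphosis, around day 10 at your temperature. Check the larvae daily, and choose those near 5.2 mm that are beginning to transform but have not settled. Expect about one in four to be positive. Day 6 would probably yield less than half that, despite the immature immune system, as would day 16. The exact best day is uncertain, so record each batch's stage and outcome.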